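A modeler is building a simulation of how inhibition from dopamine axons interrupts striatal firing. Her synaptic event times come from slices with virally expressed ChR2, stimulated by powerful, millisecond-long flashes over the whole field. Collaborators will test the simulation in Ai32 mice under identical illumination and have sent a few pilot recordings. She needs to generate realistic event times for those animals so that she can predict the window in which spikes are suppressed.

Write each viral onset as L = m + e, where m is the mean and e is trial noise. Weaker expression presumably postpones axonal threshold, but powerful flashes keep that postponement, c, nearly constant. Reporter onsets are then m + c + e, with mean m + c and standard deviation SD(e).

She should estimate c as the difference between group mean latencies and add it to every simulated event. Multiplying the times instead would inflate jitter and blur the predicted window. Evidence is limited, so she should check the spread against single pilot sweeps.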